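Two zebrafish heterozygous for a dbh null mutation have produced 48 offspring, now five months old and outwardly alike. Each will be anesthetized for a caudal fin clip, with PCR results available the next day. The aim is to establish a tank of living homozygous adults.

Each offspring is homozygous with probability 1/4, and homozygotes mature normally, so expect 12. Anesthesia precedes genotyping, so one concentration must suit everyone. Adult homozygotes often die after routine 0.16 mg/ml tricaine but survive 0.08 mg/ml, and adjusting after a death comes too late. It follows that all 48 need 0.08 mg/ml, beginning with the first.

A 400 ml bath requires 0.08 × 400 ÷ 4 = 8 ml of buffered 4 mg/ml stock. This value reflects one laboratory's practice, so check it by genotyping any losses. Propagate through heterozygotes, because homozygotes sometimes die around mating.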